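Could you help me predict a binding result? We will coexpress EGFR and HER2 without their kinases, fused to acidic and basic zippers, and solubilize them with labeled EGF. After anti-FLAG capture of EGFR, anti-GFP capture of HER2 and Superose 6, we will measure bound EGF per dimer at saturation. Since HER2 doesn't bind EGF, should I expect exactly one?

First measure the pool's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. Despite zippers and all three columns, EGFR homodimers can account for roughly half the dimers seen by cryo-EM, although the share in solution may differ. Each can carry two EGFs, so be prepared for a reading above one.

If the pool contains only those two dimers, its heterodimer fraction is f = 2/(R + 1), and you should expect 2 − f EGFs per dimer. If it is mixed, try replacing EGFR's dimerization arm with a glycine–serine linker, then measure R again before assigning a stoichiometry.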